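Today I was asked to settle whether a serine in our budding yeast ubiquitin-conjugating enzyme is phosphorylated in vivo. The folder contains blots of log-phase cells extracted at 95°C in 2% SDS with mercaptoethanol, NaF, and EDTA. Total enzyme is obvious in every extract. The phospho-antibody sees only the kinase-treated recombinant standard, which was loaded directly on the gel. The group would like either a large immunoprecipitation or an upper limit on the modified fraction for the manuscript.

Above all, I need to compare the hot extract with an unheated glass-bead lysate of the same culture. Heating cells in SDS can wipe out a phospho-signal and leave the total band intact, inhibitors notwithstanding. Immunoprecipitating that extract might just give another blank. Nor can the standard supply an upper limit, since it never went through extraction.

1. I will divide one culture in two, spin at 4°C, and put both pellets straight into liquid nitrogen.
2. One gets our existing treatment. The other gets about 300 µl of cold 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100, 50 mM NaF, and protease inhibitors. If I need denaturing conditions, I can use 8 M urea.
3. I will break the second pellet with 0.5 mm beads in three one-minute bursts, cooling in between and aiming for 5 µg of protein per µl.
4. After adding SDS loading buffer, I will keep half unheated and give half five minutes at 95°C.
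5. I will load 50 µg of each preparation on one gel and compare phospho-to-total ratios. These are relative values and do not give occupancy.

If only bead lysis yields a band, our negative depended on preparation. If the heated half loses it, I will drop heating. If both halves keep it, I will suspect something else about the hot extraction. If everything is blank, I will spike phosphorylated standard in before lysis to check recovery, then think about enrichment and growth conditions.

Any new band must be absent from a viable site mutant and excess unphosphorylated recombinant enzyme, and should shift with a tag.

The evidence for this loss is thin and does not establish that heat removes phosphate. The heating split and spike-in are unvalidated diagnostics. Most phosphoserines survive brief boiling, and native lysates can retain phosphatase activity, so I will keep hot SDS if it does at least as well.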